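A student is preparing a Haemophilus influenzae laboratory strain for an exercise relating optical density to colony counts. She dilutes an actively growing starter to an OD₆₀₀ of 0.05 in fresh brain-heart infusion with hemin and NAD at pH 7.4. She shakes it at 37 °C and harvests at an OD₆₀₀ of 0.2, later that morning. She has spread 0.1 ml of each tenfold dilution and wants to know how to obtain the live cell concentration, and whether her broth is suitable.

The harvest comes after just two doublings. Acid accumulates in dense overnight cultures, where starting at pH 9.0 instead of 7.5 can roughly quadruple the 18-hour viable count. Her cells are still growing exponentially and have made little acid, so pH 7.4 is suitable.

Each colony arises from one colony-forming unit. A culture at concentration C, diluted by a factor D and plated in volume V, therefore yields N = C × V ÷ D colonies. Rearranging gives C = N × D ÷ V. She should count a plate with 30 to 300 colonies and use V = 0.1 ml.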